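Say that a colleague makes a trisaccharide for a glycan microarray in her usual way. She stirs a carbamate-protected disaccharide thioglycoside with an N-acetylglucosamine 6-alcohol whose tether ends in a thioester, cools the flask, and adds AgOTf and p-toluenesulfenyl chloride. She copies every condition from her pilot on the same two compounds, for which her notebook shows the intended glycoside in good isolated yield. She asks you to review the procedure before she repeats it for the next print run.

Her procedure is sound. Premixing can give very little glycoside when a thioglycoside is coupled to an N-acetylglucosamine acceptor with a thioester tether, and the remedy in such a case is to activate the donor before introducing the acceptor. Her pilot already answers that concern, because it used the same donor, acceptor, promoter and order of addition and delivered the right compound. A pair known to couple well when premixed should go on being premixed. Approve the procedure as written and let her make the next batch.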